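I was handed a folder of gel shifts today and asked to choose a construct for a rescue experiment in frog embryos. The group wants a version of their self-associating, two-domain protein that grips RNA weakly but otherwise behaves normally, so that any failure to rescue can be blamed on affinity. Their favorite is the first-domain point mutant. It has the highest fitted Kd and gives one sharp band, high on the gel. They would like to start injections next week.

Why would a protein of essentially unchanged mass run higher? Charge or shape could do it, but disabling one domain can also promote multimers while weakening binding. One sharp band doesn't tell me the complex is 1:1. If I choose by Kd alone, a failed rescue might reflect abnormal assembly.

I'll rerun the mutants beside low and high wild-type concentrations. Most importantly, I'll size each complex by gel filtration at three or more protein concentrations across its transition, immunoblotting the fractions and including RNA-only and protein-only runs. A mass that keeps growing would suggest multimerization, and light scattering can resolve unclear counts.

If a mutant matches wild-type stoichiometry, I can read RT ln[Kd(mutant)/Kd(wild type)] as lost binding energy and recommend it. If the favorite grows, I'll label its Kd apparent, record the sizes beside it, and cross-check the domain's role using a deletion verified to be monomeric. Purified protein may assemble differently from protein in embryos, so my recommendation will state that limit.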